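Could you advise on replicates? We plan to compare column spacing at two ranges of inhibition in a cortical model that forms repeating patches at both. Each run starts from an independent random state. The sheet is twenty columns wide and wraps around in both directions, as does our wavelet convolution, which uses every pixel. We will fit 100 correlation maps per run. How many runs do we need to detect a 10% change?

Dependence between runs is the usual concern, but your independent starting states take care of it. A more specific question is whether a search that must pick some wavelength could be responding to the outline of the data. In cortical imaging, even a uniform map can give a convincing spacing, probably because masking turns it into a plateau with edges to fit. That requires a boundary, and your unmasked sheet, convolved with wraparound, has none. The wavelets have the model's patches to measure.

Use an ordinary power calculation. Make about ten pilot runs per setting, average the 100 maps to one spacing per run, and estimate the standard deviation between runs. Then choose the number that gives 90% power for your 10% difference in a two-sample test.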